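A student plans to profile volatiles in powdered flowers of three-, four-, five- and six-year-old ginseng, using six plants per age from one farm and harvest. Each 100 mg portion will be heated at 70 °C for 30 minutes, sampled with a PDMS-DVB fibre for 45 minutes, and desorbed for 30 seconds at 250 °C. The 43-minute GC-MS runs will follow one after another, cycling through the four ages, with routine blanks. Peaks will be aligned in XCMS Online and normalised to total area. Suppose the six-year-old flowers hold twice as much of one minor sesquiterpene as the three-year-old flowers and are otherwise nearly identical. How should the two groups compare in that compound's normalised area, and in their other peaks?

Your sesquiterpene starts in the powder, and at 70 °C it divides between the plant material, the headspace and the fibre. Much stays behind, and a little may oxidise or rearrange, but nearly identical powders should lose the same fraction. On the fibre, abundant volatiles can compete with it for DVB sites. That would distort the ratio if the competitors differed between ages or the compound itself approached saturation, but here the background is the same and the compound is minor. Twice as much in the flower should put about twice as much on the fibre.

In the inlet, 30 seconds is a short desorption, so some could remain on the fibre and reach the next run. Because the ages cycle, a three-year sample would follow a six-year sample, which would shrink the contrast. As a rough illustration, with 10% carried forward and the five-year flowers intermediate, the three-year signal becomes about 1.1 and the six-year signal about 1.95, giving a ratio near 1.8. Erasing the difference would take carryover approaching half, which is unlikely for a sesquiterpene on a thin coating at 250 °C. A fibre blank immediately after a sample will show whether a longer bake-out is worthwhile.

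After separation and alignment, the peak is divided by the total area, which includes its own increase. If it makes up 1% of the total in the younger flowers, doubling it raises the total by only 1%. Its share becomes 1.98%, and every other share falls by about 1% of its own value, well within ordinary SPME scatter.

You should therefore see about twice the normalised area for that sesquiterpene in the six-year-old flowers, perhaps slightly under twofold, with the other peaks essentially unchanged between the groups.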